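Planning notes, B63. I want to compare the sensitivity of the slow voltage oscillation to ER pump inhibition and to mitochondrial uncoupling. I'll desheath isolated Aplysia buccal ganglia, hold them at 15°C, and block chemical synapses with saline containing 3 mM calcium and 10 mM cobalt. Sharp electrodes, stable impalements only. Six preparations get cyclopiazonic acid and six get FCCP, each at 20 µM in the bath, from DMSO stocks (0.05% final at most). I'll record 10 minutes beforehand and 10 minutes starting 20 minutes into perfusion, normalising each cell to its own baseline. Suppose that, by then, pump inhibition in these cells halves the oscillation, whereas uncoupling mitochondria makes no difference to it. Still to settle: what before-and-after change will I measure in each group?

I should measure a fall in oscillation amplitude to about 50% of baseline with cyclopiazonic acid, and little or no change with FCCP. The after-to-before ratios should cluster around 0.5 and 1.0, respectively, with some scatter between preparations.

The supposed effects are already present by 20 minutes, so the second recording window will capture them. Low calcium and cobalt suppress chemical synaptic input throughout both windows, and normalising each cell to itself removes differences in starting amplitude.

The DMSO arrives with the drug and is absent from the baseline, so could it contribute to the change? At most it is 0.05%, roughly 7 mM, which adds less than 1% to the osmolarity of a marine saline of about 1,000 mOsm. Appreciable effects on membranes and calcium handling generally need considerably higher concentrations. Both groups also receive the solvent, so it offers no credible way to halve the oscillation in one while leaving the other intact. It does not alter my prediction.

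I'll measure amplitude the same way in both ten-minute records, calculate one ratio per preparation, and plot all twelve values. I'll then compare the two sets of six log ratios and report each group's mean change with its confidence interval. A halving with cyclopiazonic acid alongside a ratio near one with FCCP will mean that, at these doses and over this interval, the oscillation is sensitive to ER pump inhibition and shows no detectable sensitivity to mitochondrial uncoupling.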